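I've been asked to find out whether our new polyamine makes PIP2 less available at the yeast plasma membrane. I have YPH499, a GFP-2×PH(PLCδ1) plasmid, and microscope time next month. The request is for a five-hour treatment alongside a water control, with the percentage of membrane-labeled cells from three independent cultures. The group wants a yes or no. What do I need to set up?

The difficult answer to defend would be no. With this background and probe, five hours of neomycin at 5 mg/mL leaves the membrane labeled, although it lowers labeling once PIP2 is partly depleted. I can't assume our polyamine follows suit, but I shouldn't dismiss it on normal cells alone.

So I need two probe strains. One gets galactose-inducible myristoylated p110α, to convert some PIP2 to PIP3, and the other gets the kinase-dead version. I'll grow them in raffinose and split each three ways: water, polyamine, and 5 mg/mL neomycin. Treatments go in with 2% galactose, for five hours.

I'll then add propidium iodide and calculate the labeled percentage twice, with and without the stained cells. The active kinase lowers the baseline, so each strain needs its own water sample as the reference.

I should settle the readings now. If live kinase-dead cells lose labeling, I can drop the sensitized strain for this compound. If only live active-kinase cells respond, that strain stays. If neomycin alone works, I'll verify that the polyamine allows p110α induction before writing "no detectable displacement." If even neomycin fails, I'll look at induction and lysis. A decrease that disappears when I omit dead cells suggests lysis, while a surviving one could still be membrane disturbance.

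I also want evidence without the probe, so I'll spot cells on galactose plates containing the polyamine. Neomycin is my reference: 2 mg/mL inhibits soluble p110α cells more than kinase-dead cells, and 5 mg/mL inhibits PLC1 overexpressers more than empty-vector cells. Comparisons stay on one medium, as galactose increases neomycin's toxicity. My wall-stress controls, neither of which is selective, are 5 µg/mL calcofluor white for p110α and 10 µg/mL Congo red for PLC1.

A sensitized-only response will go down as consistent with reduced PIP2 availability, with "sequestration" awaiting binding and lipid assays. I'll start both transformations this week.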